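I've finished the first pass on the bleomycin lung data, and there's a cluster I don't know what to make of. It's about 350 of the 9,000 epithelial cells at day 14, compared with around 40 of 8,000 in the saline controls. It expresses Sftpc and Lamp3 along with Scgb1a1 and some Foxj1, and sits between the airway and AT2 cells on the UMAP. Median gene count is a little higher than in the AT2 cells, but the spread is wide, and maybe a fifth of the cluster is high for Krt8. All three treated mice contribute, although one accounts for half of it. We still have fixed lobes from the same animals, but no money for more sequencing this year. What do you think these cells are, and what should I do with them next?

My best bet is that much of this cluster is airway and AT2 doublets, possibly mixed with real injury-induced cells. Foxj1 is the warning sign: bronchioalveolar stem cells and club cells becoming AT2 cells can coexpress Scgb1a1 and Sftpc, but shouldn't carry a ciliated program. The rise from 0.5% to about 4% doesn't settle it, because injured lung dissociates differently. Ambient RNA is the other likely contributor, especially for Scgb1a1 and Sftpc.

Run scDblFinder on each library separately, also trying a higher expected rate, since the loading-based default ignores neighbors that stay attached through digestion and sorting. Correct the background with SoupX, and subcluster those 350 cells. Doublets should carry two fairly complete programs, with higher counts and nothing of their own, and match a synthetic mixture of your airway and AT2 cells better than either parent alone. Ambient contamination should involve mainly abundant transcripts and fade after correction. Compare counts within each mouse, check whether the dominant animal's sample was more heavily loaded or less well dissociated, and repeat the analysis without it.

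Look at the Krt8-high fifth separately before discarding anything. Day 14 is a good time to find transitional alveolar cells, called Krt8+ ADI, DATPs or PATS. Airway cells also express Krt8, so look for Cldn4, Sfn, Lgals3 and Cdkn1a with reduced AT2 markers. Mapping onto the public bleomycin time course (GEO accession GSE141259) gives you a free comparison. Don't rely on UMAP position or pseudotime, since mixtures also fall between their parents.

Then use the fixed lobes. Stain for pro-SPC, SCGB1A1 and FOXJ1, with pro-SPC, KRT8 and CLDN4 on adjacent sections. Take confocal stacks, ideally with E-cadherin to outline cells, and count blind across lesions, bronchioalveolar junctions and spared regions in every mouse, including controls. Include a no-primary control because fibrotic lung is autofluorescent, and use RNAscope if secreted SCGB1A1 makes scoring ambiguous.

More individual double-positive cells after injury would support a real population, although establishing their origin would take lineage tracing. If you find only adjacent single-positive cells and doublet scores are high, remove those barcodes and keep any convincing transitional subset.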